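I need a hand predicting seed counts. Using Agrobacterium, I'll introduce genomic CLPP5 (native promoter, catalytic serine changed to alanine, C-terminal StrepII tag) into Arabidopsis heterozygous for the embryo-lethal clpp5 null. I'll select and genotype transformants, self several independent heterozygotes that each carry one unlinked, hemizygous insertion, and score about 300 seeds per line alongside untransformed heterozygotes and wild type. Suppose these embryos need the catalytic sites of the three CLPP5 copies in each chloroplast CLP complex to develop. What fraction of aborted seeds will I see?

With three CLPP5 copies per complex, an inactive subunit could assemble alongside normal ones and harm embryos that still carry a wild-type allele. Your parents limit how much this can matter, though. Each survived embryogenesis with one wild-type allele and one transgene copy, so offspring with that ratio or a better one should also develop. Only heterozygous embryos with two transgene copies face a worse ratio, and they make up one eighth of the seeds. They would die only in a line where that doubling crosses the threshold for survival, raising abortion to at most about 37.5%.

The main prediction comes from the quarter of embryos that are homozygous null. The serine-to-alanine protein supplies no catalytic activity, so they abort whether or not they inherit it.

Expect about 25% aborted seeds, or 75 of 300, with a sampling range of roughly 60–90. Untransformed heterozygotes should look the same, and wild type should be near zero. That is easily distinguished from full rescue, which would give 6.25%, or about 19 seeds.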